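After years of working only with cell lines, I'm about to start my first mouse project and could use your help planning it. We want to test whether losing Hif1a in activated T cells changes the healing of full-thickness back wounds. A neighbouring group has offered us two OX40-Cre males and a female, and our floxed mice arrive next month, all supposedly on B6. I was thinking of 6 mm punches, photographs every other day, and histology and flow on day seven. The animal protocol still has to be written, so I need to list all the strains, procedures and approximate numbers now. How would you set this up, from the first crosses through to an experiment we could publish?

Your wounding plan is workable, but budget for marrow chimeras. Besides activated CD4 cells and Tregs, OX40-Cre recombines extensively in healthy epidermis and hair follicles. Epithelial Hif1a affects healing, so that could mimic a T cell result, and littermate controls cannot separate the two. Cross in a reporter such as Ai14 and examine intact and wounded skin. Floxed alleles differ in sensitivity, so also measure Hif1a deletion in sorted keratinocytes and T cells. Intact mice may suffice if keratinocytes are spared.

Confirm the background with a SNP panel. Cross Cre mice to flox/flox, then Cre-positive flox/+ daughters to flox/flox. Finally, breed Cre-positive flox/flox females with Cre-negative flox/flox males to get half knockouts and half littermate controls. Pass Cre through mothers after the first cross, because the male germline often recombines, and keep it heterozygous because it disrupts OX40. Expect a deleted band from the epidermis in ear biopsies, and check for germline deletion in sorted B cells and Cre-negative littermates. Allow about nine months for breeding.

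Transplant knockout or Cre-only marrow into irradiated, Cre-negative CD45.1 hosts, wait eight to twelve weeks and confirm chimerism. A T cell effect should follow the donor. Wild-type marrow in knockout and control hosts tests the skin's contribution. Irradiation affects healing, so compare chimeras only with chimeras.

Make two 6 mm wounds per mouse under isoflurane with buprenorphine, after reconstitution or at seven to nine weeks in intact mice, avoiding dark skin in active hair growth. Silicone splints limit contraction if re-epithelialisation is your interest. Photograph with a ruler every other day and measure blind. On day seven, take one wound for histology, bisected through its centre, and the other for flow. Follow a separate cohort to closure, around day 14 or later if splinted. The mouse is your statistical unit.

Pilot with six to eight mice, then budget about 12 per group per endpoint, including both sexes, and refine that with a power calculation. Two endpoints with an independent repeat need 96 recipients. With the pilot, reporter work, donors and about 40 reverse chimeras, request roughly 180 experimental animals and about 450 overall, including breeders and unusable genotypes.

List every strain, ear biopsy, irradiation, marrow injection, blood sampling, hair removal, anaesthesia, analgesia, wounding, splinting, single housing, humane endpoints and euthanasia, and arrange surgical training with your vet. Include Rag-deficient hosts and T cell transfer now, in case surviving host T cells mask the effect or you need to exclude other marrow-derived cells. Add CD4-Cre too, which is simpler than chimeras but deletes in essentially all alpha-beta T cells.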